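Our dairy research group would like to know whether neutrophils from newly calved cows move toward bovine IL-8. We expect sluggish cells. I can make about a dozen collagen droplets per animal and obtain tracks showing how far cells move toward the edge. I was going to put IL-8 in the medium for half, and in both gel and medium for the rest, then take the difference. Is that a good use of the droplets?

Divide them into four sets of three. Keep your two conditions, and add one with no IL-8 and one with the same concentration in the gel alone.

With human neutrophils, equal attractant in both compartments still produces a slight outward drift. Check for this in cattle, since taking your difference could cancel a weak response. The drift may be genuine chemotaxis, if collagen adsorbs attractant, or a gradient-free tendency that should come off. That question is still open, and my suggested layout is serviceable without being proven more accurate.

Film every set for 20 minutes straight after adding medium, at the same frame rate. Compare the both-compartment and untreated sets for speed, and report the former's drift separately. Assess direction against the untreated and gel-only sets. Inward travel in gel-only droplets cannot come from an outward bias.

Unless drift is consistently trivial beside each cow's gradient response, give the response with each control subtracted in turn. Subtracting untreated droplets may overstate it, and subtracting both-compartment droplets may understate it. Where that choice changes the answer, claim chemotaxis only with consistent inward travel, and otherwise list the result as unresolved.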